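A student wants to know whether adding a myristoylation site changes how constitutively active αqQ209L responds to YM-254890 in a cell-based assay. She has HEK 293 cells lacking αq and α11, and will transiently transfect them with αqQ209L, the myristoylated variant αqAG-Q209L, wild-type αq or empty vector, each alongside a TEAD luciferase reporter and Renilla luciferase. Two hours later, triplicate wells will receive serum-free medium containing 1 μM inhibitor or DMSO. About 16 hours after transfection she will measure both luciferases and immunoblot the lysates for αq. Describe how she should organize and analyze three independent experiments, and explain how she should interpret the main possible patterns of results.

Dual-luciferase assays were built for transfected cell lines like these, and assume that firefly responds proportionally while Renilla tracks transfection. I wonder whether excess anchored αq could mimic resistance. Exhausting the drug seems implausible: half a millilitre holds 500 pmol, against roughly a few picomoles of αq. Reporter saturation could hide partial inhibition, but would need much stronger drive from the variant. Similar blots and DMSO signals would make that unlikely, and a plasmid titration would settle any mismatch.

I would run all eight conditions each day, divide firefly by Renilla per well, check that raw Renilla is reasonably stable, and average the triplicates, giving n = 3. I would plot activity relative to vector and test the construct-by-drug interaction on log ratios, with experiment as a block. I would also report each mutant's percentage inhibition after subtracting the matching vector background.

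Both mutants should activate well above wild type and vector. If Q209L is silenced while the comparably expressed variant stays active, I would conclude that the modification reduces sensitivity, although proving membrane retention needs imaging. Equal suppression means no detectable difference at 1 μM, and stronger variant suppression means sensitisation. If neither responds, I would check the drug. A variant inactive in DMSO cannot be assessed, and drug-induced band loss would suggest altered abundance.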